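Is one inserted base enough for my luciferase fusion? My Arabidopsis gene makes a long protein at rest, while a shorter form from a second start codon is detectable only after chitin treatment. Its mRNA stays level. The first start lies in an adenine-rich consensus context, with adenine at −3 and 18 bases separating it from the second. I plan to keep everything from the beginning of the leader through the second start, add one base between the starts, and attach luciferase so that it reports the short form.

Your first start already has a strong context with a sizeable stretch between it and the second, so go ahead with the single insertion.

A frameshift alone falls short when resting ribosomes readily scan past the first start and initiate at a second just behind it. Changing the frame does not catch those ribosomes. Such a junction calls for both a stronger first context and about 15 extra nucleotides of spacing. Your native junction supplies both features, and the absence of the short protein at rest agrees with that. You have no reason to rebuild it.

Adding one base gives 19 between the starts, which puts the first out of frame with luciferase. Place it near the middle so that neither context changes. Check that it creates no new start codon and that the first start's frame meets no stop before luciferase begins, since that could permit reinitiation. Then compare mock and chitin treatments as usual, with an in-frame positive control, and confirm that luciferase activity rises while reporter mRNA does not.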